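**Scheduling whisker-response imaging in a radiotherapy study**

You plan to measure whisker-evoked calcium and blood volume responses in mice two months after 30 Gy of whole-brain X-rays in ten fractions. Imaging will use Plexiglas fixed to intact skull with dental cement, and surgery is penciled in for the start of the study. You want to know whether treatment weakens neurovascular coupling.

Check the surgery date. For reasons still unknown, and on anecdotal evidence only, irradiation can leave an existing Plexiglas window optically worse. That could masquerade as altered coupling, and unexposed sham windows offer no correction.

If pretreatment images are essential, first follow a few irradiated and sham windows for the full study period at fixed imaging settings. Implant early only if clarity, reflectance and vessel sharpness hold steady. Otherwise, implant after the last fraction, use separate controls matched for animal and window age, and verify that both groups' views stay comparable.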